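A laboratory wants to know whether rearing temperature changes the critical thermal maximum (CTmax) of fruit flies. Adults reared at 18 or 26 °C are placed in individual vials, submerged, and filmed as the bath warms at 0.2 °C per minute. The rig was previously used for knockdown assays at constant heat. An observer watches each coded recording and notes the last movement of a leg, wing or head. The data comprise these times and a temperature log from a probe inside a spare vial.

Before converting times to temperatures, ask what decided that a fly had moved. When software takes the last signal above a noise threshold borrowed from static assays, a ramp can yield a CTmax that is too high. The probable reason is that bubbles, debris or flicker exceed the threshold after coma and are counted as activity.

Here a person identified movements of the fly's own body. No threshold was applied, and a passing bubble would not be recorded as a leg movement. The earlier use of the rig therefore has no bearing on the endpoints, and the ordinary analysis is appropriate.

For each fly, read the probe temperature at the recorded time and take that as its CTmax. Plot the values by rearing temperature, then estimate the difference between the group means with a confidence interval, including bath run as a block if there were several runs. Report the ramp rate, starting temperature and definition of last movement. There is no need for a noise calibration or a downward adjustment.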